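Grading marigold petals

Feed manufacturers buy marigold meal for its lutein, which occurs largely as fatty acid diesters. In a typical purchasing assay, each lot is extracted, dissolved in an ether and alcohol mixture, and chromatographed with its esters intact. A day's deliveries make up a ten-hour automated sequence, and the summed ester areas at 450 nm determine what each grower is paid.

Keeping the esters dissolved takes priority over keeping them cold. Their close relative zeaxanthin dipalmitate can lose roughly half its signal during six hours at 10 °C, probably by crystallizing, even in solvent containing methyl tert-butyl ether. Similar behavior here would underpay growers whose lots run last. Operate the sample compartment at 20 °C and suppress oxidation with 0.1–0.2% butylated hydroxytoluene in the extractant. Lutein esters require their own verification: measure the richest lot hourly for ten hours, and accept the conditions only if no downward trend appears.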